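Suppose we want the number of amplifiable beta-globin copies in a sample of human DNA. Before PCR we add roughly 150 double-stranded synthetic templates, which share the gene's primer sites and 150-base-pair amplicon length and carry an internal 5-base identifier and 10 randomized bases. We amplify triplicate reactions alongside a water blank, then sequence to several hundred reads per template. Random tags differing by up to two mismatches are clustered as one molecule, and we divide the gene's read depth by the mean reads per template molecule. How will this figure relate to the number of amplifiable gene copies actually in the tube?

The calculation uses the synthetic templates to measure how many reads one starting molecule produces. If a gene copy yields the same number on average, gene depth divided by that figure gives the starting copies. Both are double-stranded, so there is no factor of two to correct. The exact spike amount also need not be known, because the tags count it directly.

The main concern is that the internal differences could change amplification efficiency. A sustained 1% difference in per-cycle yield would compound to roughly 35% over 30 cycles. However, efficiency depends mostly on primer sites, length and overall composition, and these are identical or nearly so. Only 15 of 150 bases differ, and the random ones vary among molecules, so their individual effects largely average out. Both species also share one tube and experience the same inhibitors and plateau. A large systematic bias is unlikely.

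Tag counting could also distort the denominator. At several hundred reads per template, few molecules will be missed, and clustering absorbs nearly all sequencing errors. It will occasionally merge real tags, though. Each has 435 neighbours within two mismatches among about a million sequences, so 150 tags should include roughly five close pairs. Merging these raises mean reads per template by about 3% and lowers the gene estimate similarly, which is minor. Uneven early amplification adds scatter, but averaging over 150 molecules should hold that to several percent.

The figure should therefore approximate the number of amplifiable beta-globin copies in the tube, close to one for one, with a slight undercount from tag merging and a rough uncertainty of 10 to 20%. It counts double-stranded copies with an intact target, two per diploid cell, so it may fall below an estimate from DNA mass if the sample is damaged.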